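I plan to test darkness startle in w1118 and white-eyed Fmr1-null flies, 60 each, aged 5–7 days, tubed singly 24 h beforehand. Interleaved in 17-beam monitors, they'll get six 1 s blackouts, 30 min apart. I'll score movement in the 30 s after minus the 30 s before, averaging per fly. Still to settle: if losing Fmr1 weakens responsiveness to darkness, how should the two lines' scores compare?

Let's start with what the fly and the monitor can each resolve. Photoreceptors respond within tens of milliseconds, so a one-second blackout is ample. White-eyed flies have poor spatial vision, but they detect whole-field light changes well, and both our lines lack the screening pigment. The infrared beams keep recording in the dark. With beams roughly 3 mm apart, even a short walk registers, so a few seconds of extra walking at around 10 mm per second gives us something like ten extra counts.

Now we can ask whether baseline activity could squeeze the score. Continuous walking at that speed would give roughly 100 crossings in 30 seconds. Flies that have had a day to settle generally alternate walking with long rests and should average well below that. Subtraction removes a steady baseline difference, so a ceiling would require one line to be walking most of the time already, which is unlikely and would be obvious in the pre-blackout counts. Slower mutants could also score less for the same reaction, but halving the score that way would take roughly half the walking speed. We can check both from the same recordings, using speed during active bouts and trials with similar starting activity.

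Does the response run out over six trials? Thirty minutes is long compared with a startle lasting seconds to perhaps minutes, and six widely spaced pulses should cause little habituation. Interleaving also gives both lines the same time of day.

So we expect w1118 to show a clearly positive mean score, and the Fmr1-null flies a smaller one, approaching zero if the deficit is severe. Individual trials will often be zero or negative, but the per-fly averages across 60 flies per line should reveal a moderate difference in that direction.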